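A light-producing assay is meant to measure how much tagged protein is packed into virus-like delivery particles. However, untagged particles also give some light, perhaps because their own proteins weakly activate the detection enzyme. Against a buffer blank, scarce cargo can seem much more plentiful than it is.

Fly geneticists meet a related problem when an overexpressed protein changes the balance of day and night activity. Unrelated proteins can change it too, possibly through the cost of production, which parental controls never bear. Each control lacks far more than the feature being tested.

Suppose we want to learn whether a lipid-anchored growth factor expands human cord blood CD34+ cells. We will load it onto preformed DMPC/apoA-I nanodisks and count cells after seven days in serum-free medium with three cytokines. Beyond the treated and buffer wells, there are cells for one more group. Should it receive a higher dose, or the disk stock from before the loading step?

Every treated well gets a substantial amount of scaffold that the reference wells never see. Whatever such a scaffold does is attributed to the agent, and a higher dose increases both. Here the disks take the place of the untagged particles or the burden of expression. If they encourage growth, an ineffective factor could pass as useful.

There are grounds for suspicion. With sorted mouse LSK progenitors in serum and stem cell factor, empty disks raise total and absolute LSK counts without detectable β-catenin stabilization, despite HDL's suppressive effect in fat-fed mice. The mechanism is unknown, and human cells in serum-free medium may respond differently, even oppositely.

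Use the unloaded stock, taken through a mock loading and matched for lipid, apoA-I, detergent and feeding. Report total and absolute CD34+ counts. Within each donor, unloaded disks divided by buffer should reveal any carrier effect, and loaded divided by unloaded gives the factor's added contribution.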